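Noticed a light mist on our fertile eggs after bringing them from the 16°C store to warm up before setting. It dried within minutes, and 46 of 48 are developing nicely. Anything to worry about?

No, 46 of 48 developing is an excellent result, and I would carry on incubating as normal. The mist was condensation, often called sweating, which forms when the shell is colder than the dew point of the room air. It matters because moisture can help bacteria through the pores, but a light film that dries in minutes carries little risk. Two undeveloped eggs are well within ordinary infertility and early loss.

At your next candling, remove those two if you haven't already, along with any egg that smells or weeps. There is no need to wash or disinfect the rest, and wiping damp shells can damage the cuticle and spread contamination.

For the next batch, warm the eggs somewhere cooler or drier. Shells at 16°C will sweat above roughly 70% relative humidity in a 22°C room, or about 57% at 25°C, so keep them away from sinks and open incubators. Around six to twelve hours at 20 to 22°C on open trays works well, and a small fan helps them warm evenly. If the room is unavoidably humid, leave them loosely covered for the first few hours so less moist air reaches the cold shells. Should they mist again, just let them air dry before setting.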